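Anyone growing mouse fibroblasts immortalised with large T would naturally assume that p53, the damage regulator that large T inhibits, is out of action. Yet severe, prolonged DNA damage can still induce p53's target genes and halt division. The protein remains in the cell, and strong signalling probably rouses enough of it.

Suppression that passes one test, in this case immortalisation, can thus fail another.

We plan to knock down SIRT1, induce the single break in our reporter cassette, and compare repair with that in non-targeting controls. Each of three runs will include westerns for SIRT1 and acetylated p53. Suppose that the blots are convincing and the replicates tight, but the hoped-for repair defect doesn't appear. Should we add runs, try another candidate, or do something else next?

Again, suppression would have passed one test and been trusted in another, where the surviving fraction might be ample. The siRNA, like large T, leaves some protein available, and the break provides the signal that summons it. SIRT1 can accumulate there after a strong knockdown, probably because so few molecules are required. Changing candidates could discard a real repair factor, and extra runs would only repeat the ambiguity. Find out first whether the break ever lacked SIRT1.

1. Prepare chromatin from uncut cells and at 0, 4, 16 and 24 hours after induction ends, adjusting the times to recruitment in transfected controls.
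2. Confirm comparable cutting, then perform ChIP next to the cut for SIRT1, its substrate mark H4K16ac, total histone and IgG.
3. Subtract IgG from each percent-input value. Divide knockdown SIRT1 by control SIRT1 wherever the control is clearly above background.
4. If SIRT1 appears, even late, or acetylation per histone drops, record the requirement as unresolved.
5. In that event, use a knockout, degron or catalytic inhibitor, and repeat the local checks before interpreting repair.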